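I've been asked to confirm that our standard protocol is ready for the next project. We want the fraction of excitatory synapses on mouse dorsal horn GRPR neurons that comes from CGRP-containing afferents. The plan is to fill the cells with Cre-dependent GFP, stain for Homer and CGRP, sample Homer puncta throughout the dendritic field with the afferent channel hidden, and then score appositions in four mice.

What decides whether a synapse gets into my sample? It has to show up with a single stain. How reliably a stain finds its structure can depend on the cell, and whatever it misses drops out unnoticed. A proportion survives that only if the missing items resemble the visible ones.

Here Homer sets my denominator, and on GRPR neurons it is very faint at many excitatory synapses. If CGRP afferents favour those sites, I'll understate their share, and if they avoid them, I'll overstate it. I can't tell which, and the cause of the faintness is unknown. Bright surrounding puncta and normal Homer1 mRNA would be no comfort, as both accompany the problem.

The protocol therefore needs changing before surgery. I'll add Cre-dependent PSD95-tagRFP virus to the fill, at about 5 × 10⁹ genome copies per 300 nl, and perfuse around day 18. CGRP goes in far red. Using only doubly labelled dendrites, I'll take one tagRFP punctum per 3 µm grid square by a fixed rule, collecting at least 100 per region across several regions and sections per mouse. Only then will I reveal CGRP and divide apposed puncta by sampled puncta.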